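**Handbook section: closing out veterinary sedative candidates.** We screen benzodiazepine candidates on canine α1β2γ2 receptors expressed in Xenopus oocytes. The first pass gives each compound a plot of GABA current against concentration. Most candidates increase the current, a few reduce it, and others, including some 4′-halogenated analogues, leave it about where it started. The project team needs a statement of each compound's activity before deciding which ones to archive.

1. **Retest every flat or inhibitory candidate across 1–3000 nM, both with and without 3 µM flumazenil.** The first pass measures only a net effect. Enhancement at the benzodiazepine site can hide inhibition elsewhere, especially with a 4′ halogen, and blocking the site exposes it.

2. **Challenge clear potentiators with flumazenil near their EC50 and EC80.** Two points save oocytes. Expand to a full curve if activity persists.

3. **Use GABA near EC10 and pre-apply the drugs.** This leaves room for enhancement and allows binding to settle. Replace oocytes that wash out poorly to avoid carryover.

4. **Show that flumazenil eliminates the effect of diazepam.** Otherwise, the block cannot be trusted.

5. **Normalise each series to its own baseline.** Use A = I(GABA + compound) / I(GABA) and B = I(GABA + flumazenil + compound) / I(GABA + flumazenil). This accounts for any effect of flumazenil itself. Adjust both with time-matched controls to remove rundown.

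6. **Complete four or more independent experiments.** To separate inhibition from noise, require concentration dependence and a plateau confidence interval that excludes 1.

7. **Classify from both curves, since either alone is ambiguous.**
   - Flat A with falling B means inhibition unmasked by flumazenil, consistent with opposing actions. Never archive this as inactive.
   - Rising A with B at 1 means classical-site potentiation.
   - Two rising curves mean competition or a second site. Extra flumazenil should suppress the former.
   - Two similarly falling curves mean inhibition independent of the classical site.
   - Two flat curves mean no detectable modulation. Only then test silent binding by diazepam competition, where hidden inhibition would otherwise imitate antagonism.

8. **Treat cancellation as an inference.** Support for it is thin, the inhibitory site is unidentified, and these recordings do not establish effects in dogs. Check on receptors without a functional benzodiazepine site, which should show the inhibition directly.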